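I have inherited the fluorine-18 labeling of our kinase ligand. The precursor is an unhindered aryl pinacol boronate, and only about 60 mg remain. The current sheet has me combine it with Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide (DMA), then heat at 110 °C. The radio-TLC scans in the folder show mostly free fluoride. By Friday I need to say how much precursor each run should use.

I am tempted to run a loading series, but with everything mixed at once it could exaggerate what we need. Order of addition comes first. Stirring fluoride with copper before the boronate arrives can roughly double conversion at low loading, possibly because a copper–fluoride complex gets time to form.

I will dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and dissolve it in 200 µL n-butanol. Then I will add only the copper complex, 7 µmol in 100 µL DMA, and stir for 5 minutes at room temperature. After that come 7 µmol boronate in 300 µL DMA, 10 minutes at 110 °C, cooling, and 1 mL water.

The evidence for this order is narrow and the wait is not optimized, so I should run replicates with and without it. If it helps, I will keep it while lowering boronate and copper together, and report the smallest loading that meets our target. I also need HPLC co-injection to confirm the product, plus a standard to show that the protodeboronated arene separates from it.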